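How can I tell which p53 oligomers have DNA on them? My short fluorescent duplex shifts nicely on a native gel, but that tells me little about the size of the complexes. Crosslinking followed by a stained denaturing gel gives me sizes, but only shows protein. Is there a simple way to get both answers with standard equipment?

A short duplex can ride through a cold SDS gel with gently fixed p53, even though glutaraldehyde is poor at reacting with double-stranded DNA. Your sizing gel can therefore report binding too. Bind the probe first, give the mixture 20 minutes in 0.025% glutaraldehyde, and electrophorese at 4°C without boiling. Image the fluorescence before staining. Each band's position gives its size, and its dye shows that it carries DNA, which stain cannot establish. Challenge with competitor, because nonspecific DNA also marks single tetramers. Beyond human and mouse p53, verify retention using fixed, unfixed and probe-only lanes.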